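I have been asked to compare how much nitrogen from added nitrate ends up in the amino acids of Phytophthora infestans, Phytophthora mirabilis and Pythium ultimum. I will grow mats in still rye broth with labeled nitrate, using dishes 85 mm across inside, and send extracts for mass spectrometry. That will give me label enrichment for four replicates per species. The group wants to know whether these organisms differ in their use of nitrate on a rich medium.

My instinct is to collect big mats that are still expanding, but their medium would no longer be rich. In shallow rye broth, these species remove about half the free amino acids by 20% coverage and nearly all by 80%, while continuing to grow. Both Phytophthora species incorporate much more nitrate in older, depleted cultures, whereas Py. ultimum changes little. My harvest date could therefore decide my answer, so I need to harvest early and check every dish.

1. I will pour 17.6 ml per dish from one batch, which is 3.1 μl per mm², and save some uninoculated. It should contain about 3 mM free amino acids.
2. I will start each dish with one plug and pilot the time to 20% coverage, a mat about 38 mm wide. I expect roughly one day for Py. ultimum, two for Ph. infestans and three for Ph. mirabilis.
3. I will leave a second set until 80% coverage as a depleted comparison.
4. Since plug vigor shifts the timing, I will sample each dish's broth at harvest, remove protein with sulfosalicylic acid and run it on the amino acid analyzer.
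5. I will aim for about 1.5 mM early and 0.03 mM late, and report the concentrations by species.

Why would a mat keep gaining mass once the amino acids are gone? It might draw on internal reserves, or it might digest broth proteins. Neither explanation is established, and my assay cannot choose between them or tell me whether the hyphae are starving. The answer would not alter my plan, because either way a late mat sits in different broth from an early one.

This staging is workable, though it has not been shown to beat time or size alone, and there is no established cutoff. I will start by accepting early cultures with 40–70% remaining, and prepare spares to replace any that fall below that.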